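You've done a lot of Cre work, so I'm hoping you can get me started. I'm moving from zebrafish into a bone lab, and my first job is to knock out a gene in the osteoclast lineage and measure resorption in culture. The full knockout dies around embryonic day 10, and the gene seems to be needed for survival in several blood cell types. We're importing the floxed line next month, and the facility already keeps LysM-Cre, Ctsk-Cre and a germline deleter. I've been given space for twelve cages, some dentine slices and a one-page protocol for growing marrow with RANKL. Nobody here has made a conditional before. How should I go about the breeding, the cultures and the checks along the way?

I'd use Ctsk-Cre, which acts late in the lineage. LysM-Cre could kill the precursors, so keep it for questions about early differentiation. You don't need the deleter unless a selection cassette must be removed.

1. Cross Ctsk-Cre to the floxed line, then Cre-positive flox/+ males to flox/flox females. A quarter will be conditional knockouts, with Cre-negative flox/flox littermates as controls. Allow about six months, with four breeding cages and eight for offspring.
2. Genotype for Cre and the wild-type, floxed and deleted alleles, because Ctsk-Cre can delete in the germline. Include Cre-only controls once, and watch pups for failed tooth eruption, a sign of osteopetrosis.
3. Practise on wild types meanwhile. Grow marrow from 8 to 12 week old mice for three days in alpha-MEM with 10% serum and 30 ng/mL M-CSF.
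4. Seed 10,000 cells per 96-well plate well with M-CSF and 50 ng/mL RANKL, feeding every two days. Stain for TRAP around day 5, and confirm protein loss in RANKL-treated cells.
5. Culture on dentine for 10 to 14 days, including no-RANKL controls. Count osteoclasts, brush them off and stain pits with toluidine blue. Start with five sex-matched mice per genotype, scored blind.

Report resorbed area per osteoclast, since dying cells also make fewer pits. If survival falls, replate equal numbers of early osteoclasts onto dentine for 48 hours.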